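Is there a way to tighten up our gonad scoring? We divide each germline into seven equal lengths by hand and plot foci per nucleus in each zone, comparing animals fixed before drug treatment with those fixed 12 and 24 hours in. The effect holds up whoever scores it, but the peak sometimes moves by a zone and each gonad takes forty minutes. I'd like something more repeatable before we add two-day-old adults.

Yes, I'd replace the hand-drawn zones with a continuous position measurement anchored to meiotic landmarks. Your result sounds solid, and a peak near a boundary will naturally hop between bins. Landmarks matter more once you add older adults, because stage proportions change with age.

- In Fiji, trace a segmented line along the gonad and mark the distal tip, transition zone boundaries and end of pachytene. Project each nucleus onto it, scaling from meiotic entry to pachytene exit.
- Segment nuclei in 3D with Cellpose or Imaris, then count spots with fixed imaging and detection settings. Using only the layer nearest the coverslip reduces dim and merged objects.
- Validate against about ten gonads you've already scored, including treated ones. You can rebin by total length to recover your seven zones.
- Summarize each gonad by mean foci per nucleus and the center of its foci profile, which is steadier than the tallest bin. Treat gonads as the units, across three independent experiments.

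Add vehicle controls at 12 and 24 hours for each age, since comparing against pretreatment animals mixes drug effects with aging. Record stage lengths too, in case the drug moves the landmarks.

If segmentation needs too much correction, keep counting by hand, blinded, in ten systematically chosen nuclei from the transition zone and each third of pachytene.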